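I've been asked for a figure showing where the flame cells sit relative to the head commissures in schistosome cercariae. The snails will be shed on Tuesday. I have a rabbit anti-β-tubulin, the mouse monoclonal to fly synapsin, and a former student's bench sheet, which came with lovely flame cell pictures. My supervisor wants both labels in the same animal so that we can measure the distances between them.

That sheet was written for flame cells, so I need to check it for Proteinase K and strike the step out. Their cilia tolerate digestion, but synapsin staining suffers, probably because the epitope gets cut. Just five minutes at 2 µg/mL often wipes out tubulin labeling of nerves too. I could end up with gorgeous flame cells and nothing to measure them against. The more fragile target has to set my conditions.

On Tuesday I'll fix in 4% formaldehyde for a full 2 hours, rinse in PBS with 0.3% Triton X-100, and permeabilize for 20 minutes in 1% SDS in PBS. That tube stays on the bench, since cold SDS precipitates. After rinsing and a 2-hour block, I'll apply both primaries overnight at 4 °C, wash for more than 2 hours, and leave the secondaries on overnight at 1:500, also cold.

I don't know how our rabbit antibody behaves, so I'll compare it in spare digested and undigested aliquots, judging nerves and cilia separately. If the commissures come out dim, my next move is tyramide amplification. Enzyme would only endanger the remaining signal.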